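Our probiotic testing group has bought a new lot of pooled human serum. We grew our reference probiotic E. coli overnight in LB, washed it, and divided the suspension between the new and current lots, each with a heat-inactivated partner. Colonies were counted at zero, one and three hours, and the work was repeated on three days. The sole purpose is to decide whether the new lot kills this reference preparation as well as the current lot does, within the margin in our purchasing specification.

The lots will be compared using the existing LB cultures. Growth medium becomes a concern when serum killing is used to predict the fate of bacteria escaping the gut, since cells that are sensitive after LB can multiply in serum after glucose minimal medium. Here the serum is the material under test, and the bacteria serve as a fixed indicator. Both lots received the same suspension, and nothing is being inferred about intestinal cells, so the standard paired comparison is appropriate.

1. We will compute F = CFU(t)/CFU(0) for every tube.
2. We will express each lot's complement activity as log₁₀(F in inactivated serum/F in normal serum).
3. We will subtract the current lot's activity from the new lot's within each day, then report the mean difference and its confidence interval.
4. We will rely on time points with countable colonies, because two blank plates cannot show equal activity.

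The new lot will be accepted if the interval lies within the specified margin and the inactivated tubes show no killing.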